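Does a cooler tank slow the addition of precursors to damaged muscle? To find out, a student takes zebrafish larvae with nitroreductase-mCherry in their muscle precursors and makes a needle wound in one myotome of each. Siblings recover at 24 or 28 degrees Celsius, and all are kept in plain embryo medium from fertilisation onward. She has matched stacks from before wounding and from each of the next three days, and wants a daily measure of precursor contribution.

The measure follows from listing the sources of red fibres. At day t, the count R(t) comprises B fibres labelled before injury and still present, plus N(t) fibres labelled by precursors since then.

A further term would be needed if the precursors had been killed with metronidazole before wounding. Dying cells release mCherry, which injured fibres appear to take up transiently, and those fibres must be excluded from lineage counts. These larvae, however, have only been in plain medium. Nitroreductase does not ablate cells without its prodrug, and wounding alone does not produce that labelling, so the term drops out.

The ordinary relation therefore holds: N(t) = R(t) − B. Obtain B by matching fibres to the pre-wound stack, so that any destroyed by the needle are not subtracted. Calculate N(t) for every larva at fixed imaging settings, check that wound sizes are comparable, and compare the two time courses, allowing for repeated measurements of each animal. A later rise at 24 degrees indicates that precursors contribute more slowly in the cooler tank.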